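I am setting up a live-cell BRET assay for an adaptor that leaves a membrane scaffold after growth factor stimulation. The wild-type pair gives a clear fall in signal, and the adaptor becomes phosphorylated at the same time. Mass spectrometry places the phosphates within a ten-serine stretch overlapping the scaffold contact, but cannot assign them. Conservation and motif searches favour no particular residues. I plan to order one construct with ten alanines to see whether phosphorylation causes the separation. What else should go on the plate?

Order three more alanine constructs now. Numbering the serines in order, change 1 to 5, 6 to 10, and an overlapping middle group, 4 to 8. Test them whatever the ten-site construct does. Because this stretch touches the scaffold, replacing everything might weaken the contact until the adaptor departs without phosphate. A subset can keep enough affinity to expose the blocked release.

Run all four beside the wild type at matched donor and acceptor levels, with donor-only and unstimulated wells. Record resting BRET as well as the rate and extent of its fall, since normalising to baseline can hide poor binding.

Take forward the construct that stays associated most strongly. Make its glutamate counterpart, which should reduce retention if the mimic works. Once you identify the kinase, compare phosphorylation of the variants in vitro. Less phosphate but better release in the ten-site mutant suggests bypass, which you can check by depleting that kinase.

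This precaution rests on one protein, where reduced affinity was never measured directly. Keep the complete mutant, because redundant sites may require it.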